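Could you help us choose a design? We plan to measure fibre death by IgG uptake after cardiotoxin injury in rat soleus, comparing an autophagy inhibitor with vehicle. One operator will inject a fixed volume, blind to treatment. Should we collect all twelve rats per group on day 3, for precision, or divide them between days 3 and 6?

Biased injection is the usual worry, but your blinded operator covers that. My concern is that a single signature decides what gets counted, under a treatment that may let other things share it. Archaeologists face this when ancient faeces with human-looking lipids prove rich in dog DNA, possibly because dogs shared people's food. Lipids alone could put a dog's dinner on the human menu.

Your tally could similarly absorb living, permeable fibres, making the inhibitor look deadlier than it is. In injured mice with reduced autophagy, fibres over most of a section can admit IgG and internalise dystrophin, yet apparently survive. In rats that is only a suspicion, so divide the animals. On day 3, record positive fibres as leaky rather than necrotic if they keep normal size, shape and peripheral nuclei, without surrounding infiltrate. On day 6, survivors should be full-sized and IgG-negative, whereas replacements should be small and centrally nucleated.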